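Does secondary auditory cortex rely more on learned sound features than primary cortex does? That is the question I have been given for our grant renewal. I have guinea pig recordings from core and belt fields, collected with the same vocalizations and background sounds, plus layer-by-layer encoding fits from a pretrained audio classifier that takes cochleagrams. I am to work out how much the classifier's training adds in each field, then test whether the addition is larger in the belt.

This is a difference between two gains, and I cannot assume a poor control cancels out. Permuting the trained weights can strip out plain acoustic information. Whichever field is better predicted by that information could then lose more and appear more dependent on learning.

My reference will therefore be the classifier as its constructor initializes it by default, over several seeds, with the same cochleagrams and none of the saved weights or normalization statistics. Within each field, I will verify that its early layers roughly equal a direct cochleagram regression with matching lags. A big deficit sends me looking for saturated or unresponsive network units.

Then I will compute each neuron's trained score minus its mean default-initialized score, and compare belt with core, accounting for animal. Each field also gets its best spectrogram baseline, with log-mel and cochleagram competing on validation data.

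A regional bias from permutation is only my inference. I can check it by calculating default-initialized minus permuted in both fields, but that quantity stays out of the renewal's claim about learning.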